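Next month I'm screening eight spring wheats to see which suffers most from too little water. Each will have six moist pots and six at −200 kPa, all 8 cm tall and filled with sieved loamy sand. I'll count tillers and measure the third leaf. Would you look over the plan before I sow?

Add planted spares to both treatments. At target moisture, measure their resistance 50 mm down with a 2 mm, 30° cone penetrometer. Your soil may harden about threefold as it dries, and that much resistance stunts wheat even where water and nitrate are plentiful.

The readings will reveal any hardening, but how much stunting comes from it, from thirst or from reduced nitrate remains unresolved. Match feeding and drying rates, list resistance with matric potential, and, short of separating the stresses, call your worst performer the most sensitive to soil drying.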